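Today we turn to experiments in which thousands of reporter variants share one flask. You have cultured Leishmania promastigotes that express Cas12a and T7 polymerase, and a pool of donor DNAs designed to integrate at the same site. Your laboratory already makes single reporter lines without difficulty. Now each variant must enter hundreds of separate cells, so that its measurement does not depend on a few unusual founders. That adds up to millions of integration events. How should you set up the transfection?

Combine Cas12a cutting with the Lonza Basic Parasite Nucleofector kit, and fill a few cuvettes densely. Each kit cuvette takes 10⁸ cells in 100 µL of reagent, plus 20 µL containing 10 µg each of linearized donor and 18S crRNA template. Pulse once with X-001 on a Nucleofector 2b. In L. mexicana, expect about 1% efficiency, or a million transfectants per cuvette. Your homemade Tb-BSF is roughly 20-fold less efficient, even with the same cut and program. That estimate rests on one laboratory's work, so check your own rate by limiting dilution.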